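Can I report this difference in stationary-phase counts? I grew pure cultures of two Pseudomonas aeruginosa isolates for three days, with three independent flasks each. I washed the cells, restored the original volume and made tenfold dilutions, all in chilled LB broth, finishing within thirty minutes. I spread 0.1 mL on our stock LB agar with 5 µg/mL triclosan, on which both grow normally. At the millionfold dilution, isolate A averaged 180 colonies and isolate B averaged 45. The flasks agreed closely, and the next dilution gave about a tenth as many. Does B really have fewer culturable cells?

Yes, the straightforward reading is reasonable, and you can analyze the counts you have.

There is a known way for these plates to exaggerate a strain difference. When P. aeruginosa spends around half an hour in phosphate-buffered saline before reaching LB-triclosan agar, many cells may fail to form colonies even though they are alive. Some strains are affected more than others. However, that requires the buffer exposure, and your washes and dilutions were all in LB broth. Pure cultures handled in LB keep their normal recovery on this agar, so the cause is absent from your experiment.

Go ahead as follows.

1. Use the millionfold plates, since both isolates fall in a comfortable counting range there. The roughly tenfold drop at the next step shows that your series behaves properly.
2. Calculate each flask separately, using CFU/mL = colonies × dilution factor ÷ plated mL. You restored the original volume after washing, so no concentration adjustment is needed.
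3. Check the arithmetic against your averages. Isolate A gives 180 × 10⁶ ÷ 0.1 = 1.8 × 10⁹ CFU/mL, and isolate B gives 4.5 × 10⁸ CFU/mL.
4. Take log10 of each flask's value and compare the isolates, for example with Welch's t-test. The flask is your independent replicate, so average any duplicate plates first.
5. Show the individual values and report the difference with a confidence interval. It is about fourfold, or 0.6 log10 units.
6. State the diluent, temperature, handling time and agar in your methods. Cells can multiply in broth, but your short, chilled handling keeps that small.

You do not need a recovery correction or a repeat on another medium. Describe the result as fewer culturable cells at day three. If you later want to know whether B grew less or died faster, that will require counts from earlier time points.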